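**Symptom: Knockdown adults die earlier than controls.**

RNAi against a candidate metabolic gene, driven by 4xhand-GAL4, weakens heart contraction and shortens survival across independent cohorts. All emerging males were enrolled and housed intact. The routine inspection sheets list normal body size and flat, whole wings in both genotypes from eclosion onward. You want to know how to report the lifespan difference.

Use the cohorts you have, and report the control Kaplan–Meier median minus the knockdown median for each. This driver can exaggerate a deficit when the knockdown also injures the wings, as happens with Stim or Orai, probably by way of the wing hearts. Such crosses call for clipping all groups at eclosion and verifying with tinC-GAL4. Your sheets show sound wings throughout life in unselected flies, so there is no wing damage to inflate the difference. Proceed with the standard analysis, remembering as usual that a driver may act in other tissues.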